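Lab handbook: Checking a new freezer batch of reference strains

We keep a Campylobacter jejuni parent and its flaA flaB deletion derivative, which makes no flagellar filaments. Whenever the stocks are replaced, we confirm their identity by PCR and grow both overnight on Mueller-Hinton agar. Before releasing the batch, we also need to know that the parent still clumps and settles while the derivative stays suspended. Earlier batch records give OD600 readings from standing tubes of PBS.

Use PBS as usual.

1. Confirm that the strain is the double flagellin deletion, because this determines the medium. When flagella are only partly impaired, PBS and plain Mueller-Hinton broth can conceal a defect that the broth with 0.002% Tween-20 may reveal at 24 hours. This derivative has no filaments at all, and PBS generally shows that loss clearly.
2. Prepare three glass tubes per strain, each holding 5 mL in PBS at OD600 1.0. Matching the densities gives cells a similar chance of meeting.
3. Withdraw the top 1 mL immediately and read it against PBS, so that each tube has its own baseline.
4. Stand the rack at room temperature for 24 hours. Avoid moving it, as knocks resuspend settled cells.
5. Read the top 1 mL again and calculate 100 × (initial OD − final OD) / initial OD, which gives percent autoagglutination.
6. Release the batch if the parent settles and the derivative stays almost fully suspended. That contrast answers the question, so no additional media are needed.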